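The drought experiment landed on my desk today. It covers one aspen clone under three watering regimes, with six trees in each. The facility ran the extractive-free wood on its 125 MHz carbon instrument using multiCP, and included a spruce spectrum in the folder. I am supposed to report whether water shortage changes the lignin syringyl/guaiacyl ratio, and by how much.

Since they want the size of the change, I need the scale right. Subtracting spruce would roughly order the trees, but it would about halve S/G and shrink treatment differences. Softwood's own 153 ppm shoulder probably takes real S with it. MultiCP addresses transfer efficiency at this field, but cannot repair a mismatched template.

I'll fit pseudo-Voigt lines instead, with S at 153 ppm, G at 148.5 and 146.5 ppm, and whatever neighbors overlap. Starting positions and widths should come from carbon correlation spectra of 13C-enriched wood. I'll refine them slightly on one typical tree, keeping centers within about 0.1 ppm. Then comes the essential part: I freeze positions, widths and shapes, so only amplitudes differ among trees. My ratio is the S area over the summed G areas.

Seven complete passes, starting from 90% down to 10% Gaussian, will give a mean and a standard deviation describing fit sensitivity. This approach hasn't worked equally well in every lab, so I'll examine residuals for the extreme trees and request HSQC on several.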